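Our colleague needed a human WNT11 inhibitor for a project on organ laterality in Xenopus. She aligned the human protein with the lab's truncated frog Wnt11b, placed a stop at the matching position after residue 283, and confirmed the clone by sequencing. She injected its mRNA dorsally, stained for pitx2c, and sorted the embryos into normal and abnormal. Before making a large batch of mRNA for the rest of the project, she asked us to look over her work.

She should compare endpoints before committing. The aligned human protein tends to accumulate poorly and inhibit weakly. Stopping after residue 271 improves it, although equivalent shortening weakens the frog protein, and 271 is no proven optimum.

She should inject both lengths, ideally with neighbors, at equal doses alongside full-length WNT11 and the frog inhibitor. Next, she should blot the human proteins through a shared epitope, normalize to loading controls, and score pitx2c as left, right, bilateral or absent. The construct to keep accumulates well and increases absent expression. Her "abnormal" category mixes that outcome with bilateral expression, which suggests overactivation.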